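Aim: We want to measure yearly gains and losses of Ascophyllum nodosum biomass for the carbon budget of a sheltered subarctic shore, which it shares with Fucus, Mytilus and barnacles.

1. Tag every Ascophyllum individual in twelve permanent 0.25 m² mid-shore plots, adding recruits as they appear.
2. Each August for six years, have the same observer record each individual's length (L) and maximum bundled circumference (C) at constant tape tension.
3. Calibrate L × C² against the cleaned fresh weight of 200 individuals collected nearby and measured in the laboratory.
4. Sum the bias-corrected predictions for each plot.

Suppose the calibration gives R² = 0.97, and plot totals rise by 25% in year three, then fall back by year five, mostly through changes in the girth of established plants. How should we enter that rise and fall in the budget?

The rise comes mostly from girth on established plants, so I want to know what was inside the tape. Because circumference is squared, a 25% gain needs only about 12% more girth. One observer and constant tension make handling drift unlikely, tagging rules out a change in which plants were sampled, and a fixed bias correction would not create a temporary peak.

August looks a safe date by temperate standards, because Ascophyllum there has shed its receptacles months earlier. On a subarctic shore, reproduction runs later, and swollen receptacles can persist well into summer. They grow along the sides of the fronds, adding girth with little length. A late season in year three, followed by earlier ones, could produce this pattern without any change in perennial tissue. Receptacles do contain carbon, but they are watery and are made and shed every year. Catching more of them in one census would turn a shift in timing into an apparent gain and loss of stock.

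I also notice that the calibration uses cleaned weights, while the field tape encloses whatever lives on the fronds. Epiphytic algae or a cohort of small Mytilus could thicken the bundles for a couple of years and then disappear. Neighbouring Fucus is easily kept out of the tape, and barnacles on the rock do not matter. An R² of 0.97 shows that the equation fits the collected plants, but cannot show that a given girth holds the same tissue each August.

Real growth of lateral shoots followed by ice damage is still plausible, although I would expect heavy breakage to shorten plants too. I cannot tell which explanation is right, and I am fairly sure that length and circumference alone cannot either.

I would enter the rise and fall as an unresolved change in estimated standing biomass, without yet booking carbon uptake or export. To resolve it, add a small harvest outside the plots each August, taping plants in place before separating vegetative tissue, receptacles and attached organisms for dry weighing. Book as a change in perennial stock only what survives that yearly correction.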